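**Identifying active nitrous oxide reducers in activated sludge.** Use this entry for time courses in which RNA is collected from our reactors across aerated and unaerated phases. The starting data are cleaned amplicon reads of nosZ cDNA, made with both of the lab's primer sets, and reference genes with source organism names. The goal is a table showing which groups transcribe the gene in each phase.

1. Assign every reference copy to a published nosZ clade or well-supported subclade using a protein tree, marking uncertain copies as unassigned. Host names are unreliable guides because this gene's history departs from organismal taxonomy.
2. Keep environmental references that fall within clades, and pad absent ranks. Sludge sequences often lack cultured relatives.
3. Begin each rank with the clade name, for example `CladeIIa_Bacteria;CladeIIa_Phylum;`, continuing through genus. This is the essential step. Ordinary lineages divide votes among unrelated hosts of similar genes and can strand transcripts at Bacteria, whereas prefixed lineages pool support for the clade.
4. Cluster each primer set's reads separately with OptiClust, initially at 97%. Greedy methods can fuse variants that behave differently between phases.
5. Classify representatives with classify.seqs, starting at 50% bootstrap support. Record the clade and deepest supported taxon, so that different versions within one genus stay distinct.
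6. Compare assignment rates with the unprefixed references, tune the cutoff on withheld sequences, and verify important OTUs on the tree. The benefit for nosZ should be measured rather than assumed.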